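Partial volume correction in perfusion MRI is meant to divide each voxel's signal among the tissues inside it. When it treats cerebrospinal fluid as silent, that fluid's real signal is handed mostly to grey matter, exaggerating blood flow.

Free energy fitting has a related weakness. Holding the noise at the sampling estimate forces the curve to become jagged to absorb other discrepancies. Either way, a false constraint corrupts an unconstrained quantity.

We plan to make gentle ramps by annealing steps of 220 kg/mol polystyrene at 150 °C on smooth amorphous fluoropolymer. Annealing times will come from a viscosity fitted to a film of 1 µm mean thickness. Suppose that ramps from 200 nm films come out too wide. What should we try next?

Our constraint is zero slip, and the fitted viscosity has absorbed the sliding, as grey matter absorbs the fluid's signal. Refitting it would only conceal an error that changes with thickness.

Even in slow levelling, the slip length b here plateaus near 300–350 nm above roughly 100 kg/mol. It scales as monomer size times monomers between entanglements, so tens of nanometres fits only short chains. Slip doubles the rate at 1 µm and multiplies it sixfold at 200 nm, making our anneals about three times too long.

1. Anneal identical steps together on bare silicon and fluoropolymer.
2. Fit the silicon profile without slip to obtain the viscosity.
3. Fix that viscosity and fit only b on the fluoropolymer.
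4. Recalculate no-slip times with the silicon viscosity, and divide by 1 + 3b/h₀, where h₀ is base thickness plus half the step.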